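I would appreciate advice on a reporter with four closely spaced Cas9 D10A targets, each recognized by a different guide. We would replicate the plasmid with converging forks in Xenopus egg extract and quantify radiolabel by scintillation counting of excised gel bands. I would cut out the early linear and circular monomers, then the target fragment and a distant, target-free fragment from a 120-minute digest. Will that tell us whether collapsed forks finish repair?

Add a one-target reporter. In egg extract, five tandem H840A targets collapse converging forks efficiently without detectable completion, while one allows detectable, variable synthesis. Should four D10A targets share that behavior, which remains uncertain, you would miss repair.

Run both repeatedly with nuclease-dead controls, and image whole lanes before cutting. Calculate collapse as f = 2 × linear/(linear + circular). Normalize target counts to the distant fragment and the dead control, then subtract the no-repair baseline, 1 − f/2, adjusted for replication efficiency. If four targets give less repair per collapse, use one.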